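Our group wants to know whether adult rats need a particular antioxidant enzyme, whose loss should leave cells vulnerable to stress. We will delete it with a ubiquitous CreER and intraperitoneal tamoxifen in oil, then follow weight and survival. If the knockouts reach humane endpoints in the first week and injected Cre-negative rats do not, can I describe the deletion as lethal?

You would first need to compare injection routes, because healthy controls cannot exclude a deletion that kills only alongside the procedure. The known example is in mice and may not carry over to rats: adults switched body-wide to Mdm2 I438K suffer gut damage after intraperitoneal tamoxifen, yet recombine efficiently without that damage after subcutaneous dosing.

Split a few mutant littermates between those routes at equal doses. Take daily weights, respect humane endpoints, and assess intestinal histology and deletion on the same day. If deletion is comparable and only intraperitoneal animals are injured, report a route effect.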